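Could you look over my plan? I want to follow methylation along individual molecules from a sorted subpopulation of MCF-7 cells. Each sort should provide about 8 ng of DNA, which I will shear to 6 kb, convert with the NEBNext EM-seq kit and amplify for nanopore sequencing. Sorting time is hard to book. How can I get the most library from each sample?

Long, scarce DNA yields more EM-seq library when denatured in about 67% formamide at 80 °C than in the kit's 20% at 85 °C. The default still produces something, so you could easily blame the shortfall on a small sort.

After TET2 oxidation and bead cleanup, elute in 6.6 µL of elution buffer and add 13.4 µL of formamide. Heat at 80 °C for 10 minutes and chill immediately. APOBEC tolerates the roughly 13% formamide left after dilution, so add the deamination reagents to 100 µL without a cleanup.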